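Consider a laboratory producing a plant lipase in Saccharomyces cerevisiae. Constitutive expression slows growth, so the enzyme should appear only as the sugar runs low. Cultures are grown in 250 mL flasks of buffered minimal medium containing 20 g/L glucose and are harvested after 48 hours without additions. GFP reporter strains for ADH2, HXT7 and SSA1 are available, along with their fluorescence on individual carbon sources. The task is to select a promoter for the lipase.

Begin with SSA1, whose output rises through the diauxic shift and peaks around two days. HXT7 better suits a one-day harvest. ADH2 looks attractive on ethanol alone, but cells that have exhausted glucose behave differently, and may give only about a thirtieth as much expression. Rank the reporters by sampling the production batch itself, about every four hours around glucose exhaustion and onward to harvest. Seek little early signal and high absolute signal later. Because SSA1's advantage rests on scant reporter data, compare lipase titre and growth with the two leaders.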